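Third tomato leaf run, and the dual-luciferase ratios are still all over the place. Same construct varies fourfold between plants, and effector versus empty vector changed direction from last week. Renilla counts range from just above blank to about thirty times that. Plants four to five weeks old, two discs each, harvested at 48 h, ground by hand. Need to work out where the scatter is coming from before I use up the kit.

My best bet is weak, uneven expression, since dividing by Renilla near blank makes ratios erratic. In order of likelihood:

1. Delivery is poor, as is common in tomato. Use the same young leaf position on three to four week old plants, with OD600 around 0.5 and 200 µM acetosyringone, and try 72 hours.
2. Plant differences are masking the effect. Put effector and empty vector on opposite halves of each leaflet at equal total OD, and compare paired log ratios across six plants.
3. Extraction is uneven. Bead mill four frozen discs in 100 to 200 µl of lysis buffer, spin cold and read promptly.
4. Delivery of the reporters differs, if they are in separate strains. Put both on one T-DNA.

Before using more kit, subtract the blanks and plot existing ratios against Renilla. If they tighten above roughly ten times blank, low signal is the problem, and that becomes your cutoff. If bright samples still scatter, read one lysate three times and compare two extracts from one patch, which separates reading error from sampling and grinding. Also check whether the effector itself shifts Renilla.

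Half volumes of lysate and reagents will stretch the kit once the signal is healthy. If a small pilot stays near blank, move to Nicotiana benthamiana.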